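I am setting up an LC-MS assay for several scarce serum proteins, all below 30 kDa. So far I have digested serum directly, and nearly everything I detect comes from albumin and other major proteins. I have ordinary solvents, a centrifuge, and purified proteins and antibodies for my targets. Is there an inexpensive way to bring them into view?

Most people would first dilute the serum in PBS and add acetonitrile to a cautious 50%. That leaves too much albumin, while the added salt makes small proteins precipitate earlier, closing the gap you need between the two groups. Use plain water and 60% instead. Skip urea, since the solvent already partly denatures proteins and urea may hold albumin in solution.

Combine 50 µL of serum with 50 µL of water, then mix in 150 µL of acetonitrile. Bath-sonicate for 10 minutes at 20 °C, centrifuge for 10 minutes at 12,000 × g, and vacuum-dry the supernatant.

Support for these conditions covers few targets, so try 45–70% in five-point increments. Stain a gel for albumin and blot for each target in both pellet and supernatant, because a clean gel cannot show target loss. Keep the lowest percentage that separates them, and increase the water if none does. Finally, establish each recovery by comparing intact protein added before precipitation with the same amount added afterwards.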